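Seeing a yeast library's deletion strain survive overnight drug stress, a hasty reader would call the deletion well tolerated. Yet a fresh deletion of the same gene can die under that treatment. Repeated growth has probably favoured library cells with compensating mutations. Any stock propagated under a burden may stop representing its founder.

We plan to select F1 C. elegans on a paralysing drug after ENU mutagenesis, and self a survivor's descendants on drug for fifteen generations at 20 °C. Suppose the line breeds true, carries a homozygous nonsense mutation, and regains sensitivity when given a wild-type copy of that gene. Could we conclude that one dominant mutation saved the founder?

These tests also examine distant descendants, after reproduction has had time to remove whatever was costly.

| Part | Yeast | Worm |
|---|---|---|
| Burden | Deletion | Possible second, recessive lethal allele |
| Escape | Probable compensation | Loss by segregation |
| False inference | The deletion is mild | One gene explains the founder |

An F1 can survive through two heterozygous recessive mutations affecting one complex. If one suffices when homozygous, it can become fixed while the lethal partner vanishes. This rests on limited evidence, but would give exactly the supposed result, so the conclusion is premature.

A known deletion can simply be remade, whereas an unknown partner must first be found:

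- Freeze the founder's first progeny, and sequence them beside the parent, regardless of true breeding or rescue.
- Keep heterozygous calls, including those in essential genes.
- Recreate the nonsense allele. If its heterozygotes match the founder, one mutation is enough.
- Otherwise, test candidate double heterozygotes against both singles at the original dose.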